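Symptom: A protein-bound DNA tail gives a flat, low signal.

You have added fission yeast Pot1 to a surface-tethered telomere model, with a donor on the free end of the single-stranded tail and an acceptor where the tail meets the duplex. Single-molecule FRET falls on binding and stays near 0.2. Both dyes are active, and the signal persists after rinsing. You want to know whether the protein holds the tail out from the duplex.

The only acceptor sits at the junction, so a tip that loops back to another part of the duplex could stay too far from it to raise FRET much. Keep the donor in place and compare acceptors at the junction and about four and eight base pairs inside, under identical conditions. A few base pairs carry the dye around the helix and can expose much larger excursions. Search individual traces for spikes above each construct's own bound baseline. Until then, report only that you detected no close approach between the labeled sites at your time resolution.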